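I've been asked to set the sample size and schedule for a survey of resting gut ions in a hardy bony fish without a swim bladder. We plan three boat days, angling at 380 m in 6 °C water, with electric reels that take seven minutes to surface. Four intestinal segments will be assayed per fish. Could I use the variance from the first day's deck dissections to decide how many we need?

That variance would come from animals that had all been collected the same way. Any shift caused by collection would be shared, and a shared error doesn't show up in the spread.

What could seven minutes on a line do? It probably drives seawater into the gut, swim bladder or no. Anterior sodium, chloride and osmolality go up, magnesium goes down, and the intestine appears to be absorbing salt along its length. I could calculate that a handful of fish is plenty, and finish with a precise description of capture.

So I need to book tanks before fixing numbers. Provisionally, I'll dissect ten fish on deck as the capture-affected comparison, and put thirty straight into aerated seawater at 6 °C. Since the minimum recovery time is unknown, I'll sample ten each at ten days, three weeks and six weeks, always after four days without food or handling. I'll check that values level off and that gut osmolality sits near plasma, then test group, segment and their interaction, with segments repeated within fish. Both the resting means and the variance for sizing further work will come from the recovered animals.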